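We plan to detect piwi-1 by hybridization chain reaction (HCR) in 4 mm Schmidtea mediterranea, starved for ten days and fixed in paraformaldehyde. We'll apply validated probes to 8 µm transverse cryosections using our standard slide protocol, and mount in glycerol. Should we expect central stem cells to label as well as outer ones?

Comparing center with edge brings to mind targets that look faint because reagents scarcely reach them. That requires more material in front of some targets than others. Whole planarians present that problem, and their deep cells label poorly, probably through restricted entry. They benefit from DEEP-Clear S1 solution after bleaching, 30 minutes at 37°C, which improves depth and brightness where proteinase K mainly improves depth.

Your probes, however, land on a cut face. At 8 µm, a central cell is as exposed as one beneath the epidermis. Expect comparable labeling for comparable expression. Run your standard slide protocol, mount in glycerol as planned, and add no treatment for deep penetration.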